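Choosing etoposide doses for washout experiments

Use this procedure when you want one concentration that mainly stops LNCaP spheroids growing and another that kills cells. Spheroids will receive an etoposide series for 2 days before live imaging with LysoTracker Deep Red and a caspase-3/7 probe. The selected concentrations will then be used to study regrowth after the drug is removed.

1. Measure ATP in spare wells when dosing begins. This defines the level corresponding to no net growth.

2. After treatment, load 20 nM Deep Red for about 8 hours. Record total and mean fluorescence, area, roundness and caspase signal, since no single readout separates the outcomes.

3. Fit the decline in total Deep Red. Although LysoTracker brightness is often taken to indicate death, the total here drops with ATP. Arrested spheroids can even appear a little brighter on average, though this is only a visual impression.

4. Assay ATP in the imaged wells before interpreting that fit. If fluorescence per unit ATP depends on dose, substitute another viability measure and examine senescence or lysosomal effects.

5. Find the dose at which final ATP equals starting ATP, and compare each readout's EC50 with it. Lower EC50s suggest arrest and higher ones suggest killing. This reference is necessary because reduced growth alone lowers total fluorescence.

6. Treat the assignments as applying to day 2. For washout, choose an active dose just below the reference and a caspase-positive dose well above it.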